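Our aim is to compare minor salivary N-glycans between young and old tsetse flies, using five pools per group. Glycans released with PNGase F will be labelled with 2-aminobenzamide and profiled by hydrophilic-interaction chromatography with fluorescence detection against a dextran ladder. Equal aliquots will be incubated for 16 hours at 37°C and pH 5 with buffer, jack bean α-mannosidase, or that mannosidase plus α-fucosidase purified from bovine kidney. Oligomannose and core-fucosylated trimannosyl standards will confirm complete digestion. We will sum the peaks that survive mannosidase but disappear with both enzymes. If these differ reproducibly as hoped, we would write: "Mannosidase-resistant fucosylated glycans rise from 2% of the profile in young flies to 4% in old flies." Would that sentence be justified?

I need to work out whether disappearance in the double digest identifies a peak as fucosylated. A core-fucosylated glycan with its arms capped by GlcNAc would survive mannosidase, then lose fucose and shift when fucosidase is added. If such glycans doubled with age, I would see the hoped-for result.

What else could give that result? Incomplete mannosidase digestion could leave misleading survivors, but the standards address that, and both digests contain the same mannosidase. The buffer aliquot covers breakdown over 16 hours at pH 5. Integration noise matters at 2%, but a reproducible difference across five pools per group would answer it.

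That leaves what is actually added to the third tube. The fucosidase is purified from kidney, a tissue rich in other lysosomal glycosidases, including β-N-acetylhexosaminidase. These work well at pH 5, and 16 hours gives even a trace contaminant time to act on a minor substrate. I don't know that this preparation contains any, but nothing stated excludes it.

So I follow a GlcNAc-capped glycan with no fucose through the tubes. It survives mannosidase because its mannoses are covered. In the double digest, contaminating hexosaminidase would remove the caps, mannosidase would trim the exposed residues, and the peak would vanish. I would count it as fucosylated. Insects make GlcNAc-terminated glycans, so a rise in these could produce the whole change from 2% to 4%, just as reproducibly.

Would the controls reveal this? Neither standard has a terminal GlcNAc, so both would digest exactly as expected. The dextran ladder gives retention values that suggest structures without establishing composition. The products would not settle it either, because either route can feed peaks shared with other glycans, and the trimmed core would be swamped by the product of the oligomannose structures.

The planned data would therefore not justify the sentence, because the word "fucosylated" rests on the untested specificity of the enzyme preparation. I would collect the counted peaks from the mannosidase-only digests of both age groups and check them for fucose by mass spectrometry with fragmentation. I would then sum only the confirmed fucosylated species, and write the sentence if the rise remains.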